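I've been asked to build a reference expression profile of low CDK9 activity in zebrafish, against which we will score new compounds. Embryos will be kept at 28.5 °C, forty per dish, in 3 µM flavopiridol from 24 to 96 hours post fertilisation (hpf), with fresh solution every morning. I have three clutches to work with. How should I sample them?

I would be using days of treatment to stand for one fixed state. Living things often respond less as an exposure drags on, probably by adapting, even while they still look affected. I remember that dividing lung cells kept in chromate for weeks can hold much less chromium than after one day, despite redosing and poor growth. Nobody knows why.

My fresh solution, then, only guarantees what is in the dish. If the larvae adjust, a final-day profile could record compensation, and I would reject real inhibitors for failing to match it.

On this regimen, phosphorylation of CDK9's target, Ser2 of RNA polymerase II, can indeed return to normal by 96 hpf, while Cdk9 protein rises and gata4 goes from reduced to elevated. A final blot alone won't protect me, since in human cancer cells given other CDK inhibitors a transcript can rebound while phosphorylation stays low.

I'll take RNA and protein from treated and vehicle siblings within the first few hours, then daily through harvest. I'll blot for phospho-Ser2, Cdk9 and a loading control, and build the reference from the earliest RNA collected while phospho-Ser2 is clearly below that of same-age controls.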